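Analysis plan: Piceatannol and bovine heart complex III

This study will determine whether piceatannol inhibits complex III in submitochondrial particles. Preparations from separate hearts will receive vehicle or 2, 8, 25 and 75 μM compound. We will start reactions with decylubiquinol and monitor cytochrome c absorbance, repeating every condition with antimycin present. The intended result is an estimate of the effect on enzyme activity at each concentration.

The absorbance signal arises from every route that reduces cytochrome c. Antimycin blocks the route through complex III, and subtracting what remains gives enzyme activity only if the other routes are unaffected by that block. A redox-active compound competing for the same substrates can violate this condition. Calculated activity may then drop while total reduction continues undiminished, despite a blank for every concentration.

Primary analysis. We will establish which component changes before assigning any effect to the enzyme. Each preparation and concentration will contribute an initial total rate T, an antimycin rate B, and S = T − B. Differences from the same heart's vehicle will be summarized with confidence intervals across hearts and related by ΔS = ΔT − ΔB. The main figure will carry all three rates against concentration in matching absolute units.

Decision rules. A loss confined to T will support inhibition, a gain confined to B will suggest interference, and the two together will allow either or both. We will describe T as unchanged only if its interval is narrow enough to exclude a meaningful decline. No interference threshold is assumed, because existing evidence is slight and the mechanism unconfirmed.

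Follow-up. An increase in B will trigger particle-free incubations of piceatannol with each substrate separately and with both combined. Null findings will leave open a bypass requiring particles. Conclusions about catalysis will await oxygen uptake measurements, since extra electron transfer could obscure an inhibited enzyme. Companion assays using other acceptors, including ferricyanide for complex I, will receive their own enzyme-free checks.

Reporting. Conventional subtraction will be accepted if B is stable across concentrations and enzyme-free incubations reveal no compound effect. Where background explains a decrease, we will attribute the lower sensitive rate to the higher insensitive rate, note that nonspecific electron transfer is suggested, and state that inhibition has not been shown.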